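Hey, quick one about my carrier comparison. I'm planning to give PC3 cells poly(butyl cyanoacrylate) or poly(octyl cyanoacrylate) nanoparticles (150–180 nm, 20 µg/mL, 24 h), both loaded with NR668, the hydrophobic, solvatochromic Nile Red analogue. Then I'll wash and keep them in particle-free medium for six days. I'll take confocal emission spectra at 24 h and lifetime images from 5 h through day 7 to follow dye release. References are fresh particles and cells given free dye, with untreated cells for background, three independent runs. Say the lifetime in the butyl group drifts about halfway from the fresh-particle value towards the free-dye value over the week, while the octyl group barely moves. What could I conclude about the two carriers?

NR668's lifetime reports its immediate surroundings, so it shifts when dye moves from polymer into cellular lipids. Could it shift inside particles that still hold it? That would need the interior to change substantially, but these polymers mainly erode from the surface, shedding soluble chains and leaving a hydrophobic core. The steady octyl signal also argues against a general effect of sitting in lysosomes. Drift towards your free-dye reference is therefore best read as release.

You could conclude that the butyl carrier gradually releases dye over days, consistent with its faster hydrolysis, while the octyl carrier retains most of it through day 7. Halfway means partial release, though not necessarily 50%, because brighter states weigh more in the average.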